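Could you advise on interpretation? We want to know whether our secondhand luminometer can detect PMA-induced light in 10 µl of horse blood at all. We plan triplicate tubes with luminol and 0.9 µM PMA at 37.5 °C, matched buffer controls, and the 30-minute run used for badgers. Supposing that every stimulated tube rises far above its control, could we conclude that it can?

You are taking a run length from one species to another, and that can shortchange a slower response by ending before it develops. It does so here: horse blood under these conditions peaks at about 50–60 minutes, against 10–15 for badgers. Anyone measuring peak height or total output needs at least 90 minutes.

However, stopping early misleads only when the conclusion depends on light that has yet to appear, as when sizing a response or declaring it absent. Your question is whether any is detectable, and in your supposed result you have already detected it. Nothing that happens after minute thirty could undo that. So yes, you could draw that conclusion. Run the half-hour test as written, and report that the instrument distinguishes stimulated horse blood from its controls.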